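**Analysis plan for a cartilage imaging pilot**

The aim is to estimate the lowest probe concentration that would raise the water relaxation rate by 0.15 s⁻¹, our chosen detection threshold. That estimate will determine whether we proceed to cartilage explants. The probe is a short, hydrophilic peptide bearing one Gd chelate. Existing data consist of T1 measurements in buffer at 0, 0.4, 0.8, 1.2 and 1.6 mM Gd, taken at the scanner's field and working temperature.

The threshold probably corresponds to tens of micromolar, well below every probe solution measured. Peptide chelates may self-associate at higher concentrations, slowing rotation and raising relaxivity. An apparently linear fit could therefore understate the required concentration, perhaps by half.

We will extend the series to eight levels spanning 0.02 to 2.5 mM, solubility permitting, using stock assayed for Gd. Blanks and dilute samples will be replicated because background error grows as 1/c. Each sample will yield r1(c) = [1/T1(c) − 1/T1(buffer)]/c, in mM⁻¹ s⁻¹, plotted with error bars against log concentration.

We will adopt one slope only if these values are constant. Otherwise, we will report the curve and solve c × r1(c) = 0.15 s⁻¹. If the solution lies below our reliable range and no plateau appears, the lowest reliable r1 will give a probable lower bound on the concentration needed.

Support for this effect is indirect and limited to few probes, so the series will decide whether it applies. Bound relaxivity and actual cartilage contrast will need separate measurement.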